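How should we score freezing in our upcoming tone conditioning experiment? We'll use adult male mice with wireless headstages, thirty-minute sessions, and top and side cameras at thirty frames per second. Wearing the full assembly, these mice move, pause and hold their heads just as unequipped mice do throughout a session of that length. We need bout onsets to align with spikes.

Whenever stillness is measured in an animal carrying equipment, I ask whether the equipment could produce a convincing imitation. Wireless headstages can do so, probably through their weight: mice prop them on the floor or wall, and neither software nor observers can tell rest from freezing. That would inflate your scores and give you false onsets.

It requires altered posture or activity, though, and yours are normal over the whole session with everything attached. Ordinary video scoring is appropriate. Have a blinded observer mark freezing in representative clips, fit a motion threshold with a fixed minimum duration, such as one second, and confirm it on other clips. Then apply those settings to every mouse, synchronize the frames with the recording clock, and extract your onsets.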